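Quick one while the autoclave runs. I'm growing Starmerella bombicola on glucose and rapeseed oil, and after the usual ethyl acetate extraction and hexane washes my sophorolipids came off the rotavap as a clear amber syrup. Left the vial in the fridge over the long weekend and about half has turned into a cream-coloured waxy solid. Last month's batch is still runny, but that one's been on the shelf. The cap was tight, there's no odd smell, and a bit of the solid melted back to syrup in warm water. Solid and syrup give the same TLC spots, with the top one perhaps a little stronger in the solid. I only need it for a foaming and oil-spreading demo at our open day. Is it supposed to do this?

Yes, this is normal, and your batch is fine for the demo. S. bombicola makes a mixture of lactonic and acidic sophorolipids, and the lactonic forms, especially the diacetylated one, crystallise readily. They often come off the rotavap as a supercooled syrup, and a few days in the cold gives them the chance to set. Your TLC fits, since the top spot on silica is usually the diacetylated lactone. Last month's batch has probably stayed runny because it was warmer, though a little more acidic material, water or leftover solvent would also help.

To get it back, stand the vial in water at 40 to 50 °C, going a little warmer if lumps persist, and stir until uniform. Do this before taking any out so that you get the whole mixture, then keep it at room temperature. If it sets again, just rewarm it.

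For the demo, start with about 1 g/L in warm water. Some cloudiness is fine, because the lactones are poorly soluble. For oil spreading, fill a Petri dish with water, add just enough vegetable oil to make a thin layer, and let a drop of your solution fall in the centre. The oil should pull back into a clear circle. Colouring the oil with paprika and putting white paper underneath makes this much easier to see, and a drop of plain water makes a good control. Use a fresh dish each time, as traces of surfactant spoil the effect.

Sophorolipids are modest foamers, so shake some in a half-filled capped tube beforehand, next to a tube of water. If the foam disappoints, try last month's batch, or add a small pinch of sodium bicarbonate to help the acidic forms dissolve. Make that solution on the day, since alkali slowly hydrolyses the lactones, and keep oil away from the foaming tubes because it collapses the bubbles.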